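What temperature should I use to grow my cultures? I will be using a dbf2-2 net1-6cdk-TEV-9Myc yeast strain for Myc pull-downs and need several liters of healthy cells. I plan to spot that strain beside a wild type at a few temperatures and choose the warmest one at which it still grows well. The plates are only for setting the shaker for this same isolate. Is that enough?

Growth on a spot plate comes from everything in the strain acting together, including its mutations, its tag and any unnoticed variants. Your flasks will hold that same combination, so your plates test just what you need.

Extra strains are needed when someone uses such plates to say that the phosphosite substitutions enhance or suppress another mutation. Untagged net1-6cdk suppresses dbf2-2 in W303, while the tagged version reportedly makes it worse. The cause could be the tag or a hidden difference between strains, so a claim about the substitutions has to rest on an untagged allele.

You are only setting a shaker for this isolate. Whatever causes its heat sensitivity, the temperature it tolerates is the same, and an untagged strain would tell you about cells you won't be growing.

Grow starters at 23°C, spot tenfold dilutions beside the wild type, and incubate the plates at your candidate temperatures. Note the result under the strain's full genotype. Then choose the warmest temperature that gives healthy growth and go ahead with your cultures.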